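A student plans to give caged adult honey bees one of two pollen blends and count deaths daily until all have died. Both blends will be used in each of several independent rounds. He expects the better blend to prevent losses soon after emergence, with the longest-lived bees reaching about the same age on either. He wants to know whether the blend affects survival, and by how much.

**1. Which test should he name in advance, and why?**

He should name the generalized Wilcoxon test. It uses Z = Σw(O−E)/√(Σw²V), where O−E is one group's observed minus expected deaths at each death time, V is its variance, and w is pooled survival. Early deaths thus count most. The customary logrank test uses w = 1, letting later deaths dilute the expected benefit. He should stratify by round, account for shared cages, and report both tests.

**2. Would a nonsignificant logrank result show that any gain is small?**

It would not. Early and late contributions can cancel even when mean lifespans differ substantially. He needs the difference between Kaplan-Meier means and its confidence interval to say which gains are ruled out.

**3. What would justify a different primary test?**

The reasoning is borrowed from nematode diets and may not hold for bees. He should plot a pilot's daily mortality, −ln(1 − deaths/number at risk), on a logarithmic axis. Lines that stay parallel or separate late would justify prespecifying logrank.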